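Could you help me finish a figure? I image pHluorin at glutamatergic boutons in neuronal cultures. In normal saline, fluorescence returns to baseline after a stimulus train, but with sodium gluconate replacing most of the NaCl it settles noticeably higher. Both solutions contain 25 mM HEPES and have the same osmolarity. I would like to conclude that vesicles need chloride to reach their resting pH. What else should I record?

Vary the buffer before concluding that. In low chloride, the pump seems to deliver only a limited number of protons, so trapped buffer sets the final pH. Matching HEPES cannot control for a sensitivity that appears only after substitution.

Record in chloride, gluconate and non-buffering methanesulfonate, each with 5 and 25 mM HEPES. Fit the plateaus, and time acidification separately from the fluorescence that survives a pH 5.25 wash immediately after stimulation. If less HEPES or methanesulfonate restores full but slow recovery, report that chloride speeds acidification and that the plateau depends on buffering.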